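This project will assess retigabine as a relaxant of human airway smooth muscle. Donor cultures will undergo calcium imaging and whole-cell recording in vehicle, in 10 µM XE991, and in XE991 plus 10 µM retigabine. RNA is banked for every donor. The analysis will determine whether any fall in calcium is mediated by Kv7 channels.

Persistence in XE991 will not by itself count as Kv7 independence. This dose only partly inhibits Kv7.5-containing channels, allowing retigabine to drive their current beyond baseline, while Kv7.4 shows little rescue. We will profile each donor's subunits by qPCR, measure residual current, and divide the current regained with retigabine by the current lost to XE991. Values near or above one will support Kv7 involvement. Another target will be suspected if responses survive confirmed, near-complete inhibition. Because published findings vary, the analyst must verify block in each culture.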